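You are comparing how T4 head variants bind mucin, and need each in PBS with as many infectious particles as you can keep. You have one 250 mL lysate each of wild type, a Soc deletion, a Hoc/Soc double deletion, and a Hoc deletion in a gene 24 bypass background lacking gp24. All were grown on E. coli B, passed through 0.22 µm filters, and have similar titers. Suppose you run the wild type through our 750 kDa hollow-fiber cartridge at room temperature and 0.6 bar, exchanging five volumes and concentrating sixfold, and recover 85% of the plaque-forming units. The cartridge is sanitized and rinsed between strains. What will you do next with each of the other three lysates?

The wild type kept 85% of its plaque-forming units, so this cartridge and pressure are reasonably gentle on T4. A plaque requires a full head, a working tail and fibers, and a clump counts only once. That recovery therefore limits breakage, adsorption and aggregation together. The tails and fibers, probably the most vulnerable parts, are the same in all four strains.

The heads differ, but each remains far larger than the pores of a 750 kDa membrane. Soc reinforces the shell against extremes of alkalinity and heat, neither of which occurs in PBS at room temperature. Hoc is usually dispensable on an otherwise normal head, but is it still dispensable when gp24 is also missing? The bypass strain builds its vertices from a substitute protein, and its normal titer shows only that it survives growth and one filtration. Prolonged recirculation is a different demand, so the 85% cannot be assumed for it.

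Reasoning identifies that uncertainty without saying how it will turn out. What has been found experimentally is that the combined absence of Hoc and gp24 tends to make T4 vulnerable to pumped filtration. That knowledge is limited and supplies no safe pressure. Hoc might brace the shell, but this is only a possibility. A small trial on the cartridge, scored as total infectious recovery, would be the way to measure the effect.

Since keeping particles alive matters more here than concentrating them, I will exchange the bypass lysate into PBS in portions on a gravity size-exclusion column, collecting the void peak. The two Soc-deficient lysates, which retain gp24, will go through the cartridge at the wild-type settings. I will count total plaque-forming units before and after each exchange. I am reasonably confident of this choice, though I cannot predict exact yields.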